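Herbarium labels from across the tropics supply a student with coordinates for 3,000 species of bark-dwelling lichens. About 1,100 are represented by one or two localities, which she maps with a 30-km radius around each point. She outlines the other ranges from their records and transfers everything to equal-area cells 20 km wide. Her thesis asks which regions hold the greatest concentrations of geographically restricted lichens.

**Question 1. What will happen if she scores cells by summing 1/A, where A is each species' mapped area?**

Places visited by lichenologists will tend to appear as small, separate hotspots. A lichen gathered once is assigned 2,827 km², usually less than it occupies, and counts 35 times as much in a cell as one mapped over 100,000 km². Several such species from one field trip can rival a true center of endemism.

**Question 2. Which weight should she use, and why must the adjustment be so large?**

She should keep all species and start with **w = 1/(A + c), where c = 60,000 km²**. The uncertainty extends to the ranges these lichens could really have, far beyond their circles. Adding only 5,000 leaves a ratio of 105,000/7,827, or about 13. Adding 60,000, some twenty circles' worth, gives 160,000/62,827, or about 2.5. Rarity still matters, because the once-collected lichen retains 17 times the weight of one spanning a million km².

**Question 3. How does she reach a map she can defend?**

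She sums weights per cell and takes the leading tenth of land area, using c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km² in turn. She selects the smallest value that largely removes lone circles without losing small centers supported by good surveys, and reports which centers hinge on it. This comparison is necessary because the suggested constant was never calibrated against true ranges. A regional analysis or poorly dispersing group may need less, and too much yields little more than a richness map.

Afterward, she checks her centers against smoothed specimen density. She fits a spatially cross-validated random forest predicting log rarity from that density, climate, elevation, realm and rarity in better-studied groups. Predicting at maximum density throughout suggests which centers owe their rank to collecting effort. Any new ones remain hypotheses until someone surveys them.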